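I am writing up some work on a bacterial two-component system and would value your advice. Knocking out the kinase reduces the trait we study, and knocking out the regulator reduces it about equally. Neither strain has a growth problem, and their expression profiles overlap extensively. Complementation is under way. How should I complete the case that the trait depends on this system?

Your deciding strain will be one that lacks both genes. Without its regulator, a kinase may phosphorylate other targets. Without its kinase, a regulator may accept phosphate elsewhere and stay active. These side effects could give matching defects, and complementation would cure them both. Evidence on their frequency and mechanism is thin, so test your own system.

1. Make an unmarked, in-frame double deletion that leaves no functional domains.
2. Complement all three mutants at roughly native expression, and prepare empty-vector versions of them and the wild type.
3. Assay everything together, comparing the double with the wild type and each single.
4. Claim dependence if the double is impaired and restoring both genes rescues it. Call the system dispensable under these conditions if the confidence interval excludes a meaningful defect. A nonsignificant difference is not enough.
5. If the double is normal, add back each gene separately. A returning defect implicates the lone protein, and a phosphorylation-site mutant tests whether phosphotransfer is involved. Check partner and neighbouring gene expression too.

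Profile the double as well, treating changes found only in the singles as possible side effects.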